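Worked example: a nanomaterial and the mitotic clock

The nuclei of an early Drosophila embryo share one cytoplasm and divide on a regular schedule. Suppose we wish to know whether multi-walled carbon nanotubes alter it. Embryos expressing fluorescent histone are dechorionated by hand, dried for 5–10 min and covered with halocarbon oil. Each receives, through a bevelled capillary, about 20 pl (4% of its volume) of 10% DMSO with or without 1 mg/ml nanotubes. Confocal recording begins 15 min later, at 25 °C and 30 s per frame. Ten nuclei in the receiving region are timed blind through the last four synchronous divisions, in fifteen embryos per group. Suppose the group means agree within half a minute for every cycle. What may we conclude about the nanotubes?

Consider what a nucleus near your needle experiences: mild drying, a puncture, then a pulse of DMSO that diffuses away during the 15 minute wait. This could shift its timing, but control nuclei experience the same thing. To mask a nanotube effect, the injury would have to dominate the clock, which is unlikely in embryos completing four synchronous divisions. Control cycles lengthening normally, from roughly 9 to 20 minutes, would confirm that.

Might the nuclei never meet the material? Nanotubes spread slowly, but you are timing the receiving region, and no cell membranes yet separate those nuclei from the injected cytoplasm. The dose does need one correction: an embryo holds roughly 10 nl, so 20 pl is about 0.2% of its volume. Check which figure is right before quoting a concentration, although the comparison between groups is unaffected.

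You may conclude that this preparation, at a nominal 20 pg per embryo, does not alter the duration of cycles 10–13 near the injection site relative to vehicle, to a resolution of roughly half a minute, or a few percent of a cycle. That conclusion does not extend to higher doses or later development.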